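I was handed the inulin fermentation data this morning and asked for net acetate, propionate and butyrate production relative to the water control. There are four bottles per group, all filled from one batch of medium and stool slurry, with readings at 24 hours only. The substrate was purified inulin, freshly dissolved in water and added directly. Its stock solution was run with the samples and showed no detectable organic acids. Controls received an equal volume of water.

These readings come from acids present at the outset plus the microbes' net output. I would need separate baselines if the substrate brought in acids of its own, as food digests can even after dialysis. This stock had none detectable, though, and the medium and slurry were shared, so both groups started level and their baselines cancel.

I will take the inulin mean minus the control mean at 24 hours for each acid, attach a confidence interval from the replicate bottles, and report that as net production due to inulin.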